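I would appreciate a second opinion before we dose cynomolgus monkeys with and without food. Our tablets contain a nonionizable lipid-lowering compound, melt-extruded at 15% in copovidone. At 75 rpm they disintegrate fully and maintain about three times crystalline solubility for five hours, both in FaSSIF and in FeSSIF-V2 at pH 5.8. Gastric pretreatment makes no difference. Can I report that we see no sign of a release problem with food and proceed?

Yes. A result at pH 5.8 can mislead when the carrier is an enteric polymer such as HPMCAS-HF. Fed monkey intestines can reach pH 5.0–5.5, where that polymer stays undissolved and drug may crystallize inside it, reducing and delaying exposure. Your carrier is copovidone, which is neutral and dissolves throughout this range, so the standard medium is a reasonable guide and extra pH runs are unnecessary. Report the profiles as they stand, and carry out your planned fed/fasted crossover with a crystalline control to measure the actual food effect.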